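A behavioural researcher would naturally assume that a mouse crossing a narrow beam in normal time has normal coordination. However, mildly impaired mice can crawl across as quickly as others walk, so timing conceals the problem.

Likewise, a virologist might assume that non-replicating HIV particles making DNA without the stabilizer IP6 have little need of it. Yet this happens at low doses of the peptide used to open them, where surviving membrane possibly steadies the core.

Neither endpoint reveals how it was achieved.

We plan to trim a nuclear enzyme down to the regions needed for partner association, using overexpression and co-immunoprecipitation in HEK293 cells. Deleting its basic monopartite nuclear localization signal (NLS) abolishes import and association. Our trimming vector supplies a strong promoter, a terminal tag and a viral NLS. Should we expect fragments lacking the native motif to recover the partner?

The vector gives back something similar to what we trim away, so the endpoint could be reached by other means.

| Missing | Alternative | Endpoint |
|---|---|---|
| Normal walking | Crawling | Crossing time |
| IP6 | Possibly membrane | DNA yield |
| Native motif | Possibly viral NLS | Partner band |

The fragments may recover the partner even if the motif normally contributes, leading us to discard a binding determinant. With evidence from just one pair, the likelihood is unknown.

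Association restored by an added NLS, wherever placed, doesn't prove that the motif serves only import. Before trimming it:

- Use a vector without an NLS.
- Substitute only the third residue of the native four-residue core, which importin tolerates, trying alanine and a milder change.
- Confirm nuclear localization, and compare association with wild type and the deletion.
- Count the motif as contributing if a nuclear mutant loses association. Otherwise, leave it undecided.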